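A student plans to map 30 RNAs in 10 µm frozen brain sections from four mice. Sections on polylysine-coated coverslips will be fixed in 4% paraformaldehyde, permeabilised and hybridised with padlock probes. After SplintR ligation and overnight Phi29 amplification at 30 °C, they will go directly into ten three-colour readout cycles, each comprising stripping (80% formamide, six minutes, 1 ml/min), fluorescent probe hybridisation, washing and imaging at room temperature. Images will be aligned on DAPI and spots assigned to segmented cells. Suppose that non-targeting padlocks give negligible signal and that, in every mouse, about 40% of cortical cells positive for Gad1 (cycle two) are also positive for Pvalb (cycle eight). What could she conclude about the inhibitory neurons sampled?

Because Gad1 and Pvalb are read six cycles apart, the comparison depends on the amplified DNA staying in place. Formamide stripping under flow could conceivably remove or shift products, particularly with no fixation after amplification, and DAPI alignment would not correct movement of products relative to nuclei.

However, formamide disrupts base pairing, releasing short readout probes without cutting the DNA backbone. Each rolling-circle product is a very long strand, collapsed into a ball and entangled in crosslinked tissue, and such products ordinarily tolerate repeated stripping. Ten six-minute treatments at room temperature are mild for them. To change a cell's classification, products would generally have to move by micrometres, or enough would have to vanish to take the cell below threshold. Modest loss would mainly affect borderline cells, since Pvalb is well expressed in typical parvalbumin interneurons. Reprobing Gad1 after the last cycle could quantify retention, but nothing here suggests substantial loss.

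Segmentation could also assign a neighbour's Pvalb spots to a Gad1-positive cell. Inhibitory neurons are fairly scattered in cortex, however, and a 10 µm section limits overlap, so occasional misassignment is unlikely to generate such a large double-positive population. The negligible signal from non-targeting padlocks also argues against background as its source.

She can reasonably conclude that about 40% of the sampled Gad1-positive cortical neurons express Pvalb, consistently across the four mice. This agrees with the established share of parvalbumin cells among cortical inhibitory neurons. The figure applies to the regions and layers sampled at her detection threshold, and the remaining cells probably belong mostly to other classes, such as somatostatin, VIP and Lamp5 interneurons.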